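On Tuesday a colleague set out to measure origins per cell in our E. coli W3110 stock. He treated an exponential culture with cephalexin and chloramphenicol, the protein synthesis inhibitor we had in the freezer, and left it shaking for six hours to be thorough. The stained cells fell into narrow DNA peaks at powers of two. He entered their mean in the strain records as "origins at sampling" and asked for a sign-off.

The entry should read "chromosomes after chloramphenicol runout, an upper bound on origins." Although protein synthesis halts quickly, origins keep firing for longer than under rifampicin, potentially inflating the mean by about a quarter. Narrow peaks show only that replication finished, and six hours of waiting cannot undo added rounds.

Before sign-off, he should repeat the measurement with 300 µg/ml rifampicin and 36 µg/ml cephalexin, added simultaneously and left for about four hours. Not every laboratory sees this bias, so he should test for it with a parallel chloramphenicol and cephalexin aliquot.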